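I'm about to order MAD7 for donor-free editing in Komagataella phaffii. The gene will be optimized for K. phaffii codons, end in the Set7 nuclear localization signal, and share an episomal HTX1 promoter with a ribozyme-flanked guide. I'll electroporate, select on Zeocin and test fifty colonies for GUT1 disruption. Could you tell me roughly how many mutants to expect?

Your design combines two choices that each sound like an improvement. That only works reliably when their effects are independent. If one part's performance depends on the other, picking the favourite in each category can produce a combination worse than either would suggest.

Here the codons and the localization signal are linked in just that way, and you may well get no mutants. Host-optimized MAD7 with Set7 tends to give no editing, and host-optimized genes also give fewer transformants. Toxicity from too much nuclear enzyme is a possible explanation, but it is unproven. An empty screen could lead you to discard a good signal or a good guide.

Keep Set7 and change the gene. With human codons, Set7 greatly outperforms SV40, which suits Cas9 but usually leaves MAD7 barely active. The exact human version still matters, spanning about 20–90% editing, so order one already validated with Set7 and prohibit reoptimization. If you can't obtain that sequence, pair Set7 with the developer's E. coli-optimized gene, which can reach about 70%. Count transformants against empty vector, score your fifty colonies on glycerol, and confirm several by sequencing.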